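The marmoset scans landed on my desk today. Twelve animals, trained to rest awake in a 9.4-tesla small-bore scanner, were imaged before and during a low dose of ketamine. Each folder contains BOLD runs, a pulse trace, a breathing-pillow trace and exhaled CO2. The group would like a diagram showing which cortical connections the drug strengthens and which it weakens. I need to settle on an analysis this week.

My biggest concern is that the cleaning could decide the signs on that diagram. In people given ketamine, tissue or physiological regression can leave mostly increases, while removing noise with spatial independent component analysis (ICA) leaves mostly decreases. Marmosets also pulse, breathe and move, and any extra structured artefact on the drug could look like coupling. I cannot assume the same reversal in this species, so I have to look for it.

I will start by measuring how far physiology and movement shifted. Then I will run ICA on each scan. A classifier trained on humans may mislabel these components, so I will review maps, time courses and spectra in both conditions.

My main regression will contain the noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2, all at once. The traces stay because ICA misses global fluctuations. Data and regressors get the same 0.01 Hz high-pass. For comparison I will run motion plus physiology, motion plus white matter and cerebrospinal fluid, and motion plus ICA.

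ICA may cost dozens of degrees of freedom, which needs its own control. I will randomise the Fourier phases of every ICA and physiological regressor, redrawing until its correlation with the original lies between −0.1 and 0.1, and put these into the tissue model. If meaningless regressors recreate the ICA answer, I should suspect nonspecific signal loss. If they leave the tissue answer standing, their number is not the explanation.

For each pipeline I will test atanh(r_drug) − atanh(r_baseline) across animals, control the false discovery rate, and list increases, decreases and overlap. Network dual regression gives me a cross-check.

The diagram gets solid lines for changes that agree and dashed lines for pipeline-dependent ones. Unless the physiological disturbance proves small, I will feature the combined ICA version with the others alongside. That is a judgement, since ICA can strip neural signal, so the caption will specify BOLD connectivity and name the clean-up.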